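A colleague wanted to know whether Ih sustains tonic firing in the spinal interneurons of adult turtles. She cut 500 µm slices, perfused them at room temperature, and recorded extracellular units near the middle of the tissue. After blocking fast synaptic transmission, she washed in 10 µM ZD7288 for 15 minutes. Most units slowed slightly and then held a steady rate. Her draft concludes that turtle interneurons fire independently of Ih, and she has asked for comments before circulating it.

Fifteen minutes is very brief for cells buried in half a millimeter of cool tissue. In thick adult spinal slices, this concentration can take 70–90 minutes to block Ih almost fully, probably in part because the drug moves inward slowly. Much of the current may have remained when she counted spikes. The steady rate offers no reassurance, because neurons can continue firing with Ih partly blocked.

The 70–90 minute estimate has slender support and may not transfer to turtles, so she should time the block herself. She can voltage-clamp a few cells at the same depth, temperature and flow, stepping from −60 to −130 mV for 1.5 seconds at intervals during wash-in. Ih is the steady-state current minus the instantaneous current. The right exposure is where 1 − I(t)/I(baseline) settles close to one.

Failing that, she should start with 90 minutes and compare the last five with the rate in synaptic blockers alone, running equally long vehicle controls. Until then, the claim of independence should come out of the draft.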